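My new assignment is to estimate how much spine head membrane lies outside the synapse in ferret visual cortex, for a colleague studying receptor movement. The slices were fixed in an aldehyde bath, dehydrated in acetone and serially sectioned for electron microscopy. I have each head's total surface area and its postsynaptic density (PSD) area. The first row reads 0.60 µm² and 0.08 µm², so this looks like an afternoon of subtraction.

Subtracting straight away gives 0.52 µm², but the two terms may have survived processing differently. Bath fixation and routine dehydration can contract the watery head while the PSD stays as it was. I therefore have to correct each term first.

The starting factor for head diameter is 1.22, which means 1.49 for surface and 1.81 for volume. For the PSD it is 1. My first row becomes 0.60 × 1.49 − 0.08, or about 0.81 µm². Stretching the entire reconstruction would wrongly assign some of that membrane to the synapse.

Can I trust mouse factors in a ferret? Support is thin and varies between labs, so I will send both answers and arrange a check. We should process tissue from the same ferrets chemically and by high-pressure freezing with freeze-substitution, then trace around 300 random profiles from each preparation. The multiplier that best aligns the head area histograms will replace 1.49, provided it works for small and large heads alike. Comparing PSD lengths will tell me whether their factor really stays at 1.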